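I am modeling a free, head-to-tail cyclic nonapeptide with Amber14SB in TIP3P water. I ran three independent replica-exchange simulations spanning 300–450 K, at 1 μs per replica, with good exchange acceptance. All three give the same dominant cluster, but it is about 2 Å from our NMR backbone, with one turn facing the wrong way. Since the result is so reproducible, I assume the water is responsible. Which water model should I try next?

Keep your water for now. Reorienting a turn in a ring can require neighboring ψ angles to flip together, which may hardly happen with Amber14SB even at 450 K. Your three runs face the same barrier, so they could agree because all are stuck.

1. Find which φ, ψ and ω angles differ from the NMR structure, and follow them along each continuous replica. Missing or one-way transitions mean the populations have not equilibrated.
2. Raise only the top temperature until crossings recur. If the cluster shrinks at 300 K, trapping is implicated.
3. Try simulated tempering with the same force field. Separately, put Amber96 ψ parameters into Amber14SB as a diagnostic.

Blame the model only if the cluster still dominates despite crossings in both directions.

If you mainly need a structure, run Amber96 and Amber14SB with both samplers in generalized Born solvent. Combine equal numbers of equilibrated 300 K frames and take the largest cluster's centroid. Wrong basins tend to vary between protocols, while the native one recurs.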